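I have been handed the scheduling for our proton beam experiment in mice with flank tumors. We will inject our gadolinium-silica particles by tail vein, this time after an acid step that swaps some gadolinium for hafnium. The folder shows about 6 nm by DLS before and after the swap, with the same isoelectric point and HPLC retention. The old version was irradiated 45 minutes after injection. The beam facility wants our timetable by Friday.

I can't promise 45 minutes. DLS favors large particles and could miss a 1–2 nm shift, enough here to slow kidney filtration sharply. The other matches don't establish clearance either.

I'll size both versions by Taylor dispersion. Whatever that shows, I need metal levels in blood, tumor and neighboring tissue for both, at treatment dose: 45 minutes, 1, 4 and 24 hours and 7 days, at least three mice each. Evidence for the size explanation is thin, so these curves decide. I'll book protons for when blood and neighboring tissue have cleared but tumor remains loaded.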